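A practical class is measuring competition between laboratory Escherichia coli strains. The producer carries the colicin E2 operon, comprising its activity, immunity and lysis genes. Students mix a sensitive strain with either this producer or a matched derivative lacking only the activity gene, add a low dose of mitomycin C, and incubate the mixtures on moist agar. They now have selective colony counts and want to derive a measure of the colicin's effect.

Compare sensitive counts between the two induced mixtures as they stand. If background growth yields N cells and colicin leaves a fraction f, the control gives N and the producer mixture gives Nf. Suppression is therefore log10(N/Nf) = −log10(f).

Induction can mislead when a bacteriocin stays inside its producer, as syringacin M probably does until the mixture is dried and regrown. This operon, however, includes a lysis gene, so mitomycin C triggers both synthesis and release. No drying is needed, and a score of one means tenfold suppression.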